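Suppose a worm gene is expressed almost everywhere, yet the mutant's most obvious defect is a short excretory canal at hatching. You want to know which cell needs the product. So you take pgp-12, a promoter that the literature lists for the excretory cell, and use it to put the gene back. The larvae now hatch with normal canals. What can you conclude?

Image your driver in whole embryos before concluding anything, because that is when the canal starts growing. Both pgp-12 and glt-3 reporters also label other embryonic tissues. We don't know how often that misleads, but it leaves your rescue merely consistent with autonomy. Confirm it with the cleaner T28H11.8 promoter or with cell-specific depletion. If you deplete using ZF1, remember that the embryo's own ZIF-1 destroys tagged proteins in early somatic cells. Include a tag-only, no-driver control, and use zif-1(gk117) if your protein is needed that early.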